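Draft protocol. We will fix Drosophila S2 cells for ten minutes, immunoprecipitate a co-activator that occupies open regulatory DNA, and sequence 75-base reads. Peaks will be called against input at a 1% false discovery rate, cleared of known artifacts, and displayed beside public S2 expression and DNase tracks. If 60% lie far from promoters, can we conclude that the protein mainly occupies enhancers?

Comments. The conclusion counts every statistically significant signal as a real event. A threshold measures how clearly a signal exceeds its background, however, and does not say how often another assay will confirm it. If doubtful calls gather in one category, that category's share swells.

Here the vulnerable category is the distal one. In mammalian cells, a quarter or more of significant peaks can fall outside open chromatin. These are mostly distal and, on limited evidence, largely fail validation, for unknown reasons. That is only a suspicion in flies, but it could turn a promoter majority into an apparent enhancer majority. Please add these steps before interpreting the 60%.

1. Reduce each peak to its most enriched 250 bp, and keep it only if that window overlaps an S2 DNase-sensitive region. Save the others separately.
2. Randomly pick 10 to 15 regions each from kept peaks, dropped peaks and open regions without peaks.
3. Test them by qPCR in two independent ChIPs. Only kept peaks should commonly reach twofold over negative regions. Reconsider the filter if dropped peaks often do.
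4. If the filter holds up, recalculate the distal share from the kept peaks alone.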